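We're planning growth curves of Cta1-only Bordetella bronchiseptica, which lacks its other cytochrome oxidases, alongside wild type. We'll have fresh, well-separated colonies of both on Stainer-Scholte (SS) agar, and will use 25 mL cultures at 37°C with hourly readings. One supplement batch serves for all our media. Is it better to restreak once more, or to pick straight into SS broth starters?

Whenever cells go from preparation into a test, ask what changes for them, since a state built up under the old conditions can hold them back under the new. With your mutant, the known trouble requires colonies taken directly from Bordet-Gengou blood agar. Those don't grow in SS broth, for reasons nobody has established, and so make Cta1 seem unable to support growth.

Your colonies will be coming from the solid form of the broth itself, with the same supplement, so that transfer never occurs. From SS agar the mutant grows in liquid at roughly the wild-type rate, and another plate has nothing to correct.

Pick straight into broth. Make at least three single-colony starters for each strain, shake at 37°C, and dilute to an OD600 of 0.1 to begin the curves.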